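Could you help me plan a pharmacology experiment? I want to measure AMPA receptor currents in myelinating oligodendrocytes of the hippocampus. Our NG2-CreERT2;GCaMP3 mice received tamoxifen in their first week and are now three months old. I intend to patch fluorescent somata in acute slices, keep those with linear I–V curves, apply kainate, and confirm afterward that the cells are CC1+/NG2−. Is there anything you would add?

I would change how you find the cells. GCaMP3 grows faint as oligodendrocytes mature, so even at three months your visible, linear, CC1+/NG2− cells will probably be premyelinating.

Target with a reporter you have verified stays bright in mature cells. Include biocytin, stain for myelin basic protein, and accept cells whose filled processes join positive sheaths. Report any GCaMP3-selected linear cells lacking that evidence as differentiating.

Support for this dimming is limited, so before ordering mice, see whether anti-GFP uncovers otherwise invisible myelinating cells in your fixed hippocampal sections.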